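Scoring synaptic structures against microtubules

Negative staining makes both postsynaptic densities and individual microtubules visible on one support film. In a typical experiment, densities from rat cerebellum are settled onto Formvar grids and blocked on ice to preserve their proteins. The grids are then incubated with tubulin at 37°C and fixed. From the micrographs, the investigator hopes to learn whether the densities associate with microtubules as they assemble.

A microtubule stuck to the film beside a density looks just like one bound to it. This matters because a block applied only on ice can leave Formvar adhesive at 37°C. One unproven explanation is that warming uncovers fresh sites, and plain warm buffer contains no protein to occupy them.

The remedy is to repeat the block at the reaction temperature. After the cold treatments (10% goat serum for 10 minutes, then 5% albumin for 3), rinse the grid and float it on 10% goat serum for 15 minutes at 37°C. Both serum solutions should contain protease inhibitors at 1:100. Rinse again before applying tubulin.

Because this practice rests largely on qualitative observations, each laboratory should verify it on grids without densities. Unblocked film confirms assembly, cold-blocked film reveals the extent of the problem, and doubly blocked film should be almost empty. If it is not, prolong the warm treatment. Some chance contact always remains, so association is judged against size-matched latex beads blocked in the same way.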